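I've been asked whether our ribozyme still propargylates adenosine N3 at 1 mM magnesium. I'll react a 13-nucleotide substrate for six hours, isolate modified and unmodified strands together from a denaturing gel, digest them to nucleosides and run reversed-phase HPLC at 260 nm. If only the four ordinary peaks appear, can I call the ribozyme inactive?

That would be an argument from absence, about an unusual molecule several steps after its formation. Processing can turn such molecules into something else, so the sought form reads low and its successor gets misassigned. In DNA footprinting, the thymine substitute aminoallyl-dU is unexpectedly cleaved, nobody knows how, and its bands get counted as guanines.

My susceptible residue is the alkylated adenosine, and my treatment is the gel purification. Four peaks could lead me to write off a working ribozyme.

The particulars have to be looked up. The +38 Da adduct becomes +28 during gel purification, probably by opening to a +56 formamide and then deformylating. Methyl and allyl adducts partly persist, but I can't count on any intact propargyl adduct remaining. The aminoimidazole left behind, though clickable, appears to absorb weakly and can co-elute with guanosine, so a smaller adenosine peak may be my only clue. I'll put the digest through positive-mode LC-MS beside an unmodified control, extracting m/z 296.13 for that product, plus 324.13 and 306.12 for its precursors.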